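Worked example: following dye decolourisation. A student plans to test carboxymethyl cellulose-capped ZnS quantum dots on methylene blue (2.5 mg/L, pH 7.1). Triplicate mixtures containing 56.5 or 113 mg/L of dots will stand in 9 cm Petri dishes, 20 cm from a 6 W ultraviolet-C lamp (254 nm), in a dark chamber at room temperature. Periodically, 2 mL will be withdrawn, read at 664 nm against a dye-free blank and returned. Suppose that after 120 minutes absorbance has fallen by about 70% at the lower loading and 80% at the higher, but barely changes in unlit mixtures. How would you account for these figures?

Let's start with what the unlit mixtures tell us. They exclude appreciable dark adsorption, but they leave open whether 254 nm light bleaches the dye unaided. A 6 W lamp at 20 cm delivers roughly 0.5 mW/cm², so we estimate that each dye molecule absorbs a couple of hundred photons in two hours. Losing 70% would need a quantum yield approaching 1%, implausibly high for methylene blue in neutral, aerated water. We would expect roughly a few percent to a tenth to bleach directly, and the dots compete for that light. An irradiated dye-only dish would put a number on it.

Next, does our blank really cancel the dots? Irradiation could change their scattering, but ZnS barely absorbs at 664 nm, and we start near 0.5 absorbance. Drift of a few hundredths cannot explain a fall of 0.35 or more, while evaporation would slightly understate the loss.

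So we attribute the figures mainly to photocatalysis: ZnS absorbs the ultraviolet light, and the resulting electrons, holes and reactive oxygen species decolourise the dye. Assuming first-order kinetics, we get about 0.010 and 0.013 per minute. Doubling the loading adds surface but less than doubles the rate, plausibly because the dots share limited light. These figures measure colour loss and do not establish mineralisation.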